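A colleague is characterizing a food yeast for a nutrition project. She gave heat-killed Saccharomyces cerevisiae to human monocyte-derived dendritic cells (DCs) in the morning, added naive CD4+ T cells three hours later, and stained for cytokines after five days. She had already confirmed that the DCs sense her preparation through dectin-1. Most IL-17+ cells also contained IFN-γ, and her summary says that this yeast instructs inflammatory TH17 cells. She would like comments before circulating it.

Repeat the experiment with DCs primed for 48 h before they meet T cells, because that change alone could reverse the conclusion. Dectin-1 triggers IFN-β, which induces integrin β8 over many hours. Only then can αvβ8 and the protease MMP14 release the active TGF-β that restrains IFN-γ. T cells added at three hours start responding without it, and five days together do not repair that.

1. Split each donor's DCs into unstimulated, 3 h and 48 h groups. Culture them 1:1 with naive CD4+ T cells for five days, then restimulate.
2. Follow active TGF-β with reporter cells at several times, including each T cell addition. An ELISA on acid-treated supernatant reads total TGF-β and misses activation.
3. Supplement some 3 h co-cultures with 20 ng/ml active TGF-β1. If the missing cytokine is responsible, co-producers should become a minority.
4. Treat some 48 h co-cultures with 5 µg/ml antibody blocking TGF-β receptor II, which should bring co-production back.
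5. Report total IL-17+ frequency alongside double-positive cells divided by all IL-17+ cells, since this fraction can move while the total stays level.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3. GM-CSF is less informative, and no marker proves behavior in vivo.

Should co-producers still dominate at 48 h, examine type I interferon. Blocked signaling and excess IFN-β both prevent TGF-β activation, and excess also reduces IL-17+ frequency.

The evidence for this timing is limited to curdlan and heat-killed Candida albicans in few donors, so her own reporter time course must decide how long this yeast needs. For now, the summary should read: “DCs primed with yeast for 3 h induced mainly IFN-γ+ TH17 cells, possibly because T cells were added before TGF-β was activated.”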